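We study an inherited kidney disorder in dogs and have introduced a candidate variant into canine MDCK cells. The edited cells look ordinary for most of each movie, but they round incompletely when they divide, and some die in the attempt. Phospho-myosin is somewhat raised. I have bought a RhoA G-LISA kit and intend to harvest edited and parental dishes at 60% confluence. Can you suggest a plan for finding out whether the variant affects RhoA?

Your cells go wrong only around division, so the relevant RhoA change may exist in a small minority of each dish. A twofold rise in one cell out of eight would lift the pooled reading by only about 12%. You therefore need to compare the lines at matched cell cycle stages, above all G2.

1. Pilot the arrests below in both lines, since the doses are only starting points for canine cells. Use DNA content to find the shortest exposures that give similar enrichment without death.
2. Seed for equal, subconfluent density at harvest, and hold serum constant. Skip any starvation step in the kit instructions, as it depletes G2 cells.
3. Schedule three sets to end together. One receives vehicle. Another receives 2 mM thymidine for 16–18 hours, an 8–9 hour release and a second block, which holds it at G1/S. The last receives about 9 µM RO-3306 for 16–20 hours, which holds it in G2.
4. Lyse the G2 set directly from the block. This timing is critical, because lines can enter mitosis at different speeds after washout. Avoid nocodazole, which would hold your cells at the stage where they die.
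5. Work quickly on ice, equalize protein, and compare edited with parental cells within each set in at least three independent experiments.
6. Blot matched lysates for cyclin E, cyclin B1, phospho-histone H3 and cleaved caspase 3. Good G2 samples have abundant cyclin B1 and little of the last two. Also measure total RhoA and the ratio of phosphorylated to total myosin light chain.
7. If RhoA is elevated, try restoring rounding with Y-27632 or 5 µM blebbistatin. Include unsynchronized cells, since arrest itself can change signaling.

The emphasis on G2 comes from limited evidence on Rac1 loss. Your variant may act at another stage, so examine all three comparisons.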